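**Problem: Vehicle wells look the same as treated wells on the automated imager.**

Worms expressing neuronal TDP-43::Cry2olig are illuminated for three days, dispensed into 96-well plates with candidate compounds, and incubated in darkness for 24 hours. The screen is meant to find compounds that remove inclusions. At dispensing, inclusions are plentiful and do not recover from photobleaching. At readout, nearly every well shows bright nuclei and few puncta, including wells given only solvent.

**Likely cause:** The inclusions cleared without help. They can lack photobleaching recovery six hours into darkness and nevertheless dissolve in roughly half a day. Bleaching tests rapid exchange and cannot establish that a structure will last until tomorrow.

**Check:** This timing rests on limited evidence and is not seen in every lab, so measure it in your plates. Prepare one vehicle plate each for 0, 1, 6, 12, 16 and 24 hours. Never rescan a plate, because the imager's blue light can reactivate the tag. Include Cry2olig-only worms and age-matched fusion worms that were never illuminated.

Score a constant length of neurite. At each time, take the illuminated mean minus the unilluminated mean, and express it as a fraction of the initial difference. Verify that neurons with nuclear signal are intact.

**Fix:** Read the screen while the vehicle fraction is still close to one, provisionally within six hours. Treat later readings as measures of recovery, always against vehicle at the same time. Clearance alone does not distinguish disassembly from degradation.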